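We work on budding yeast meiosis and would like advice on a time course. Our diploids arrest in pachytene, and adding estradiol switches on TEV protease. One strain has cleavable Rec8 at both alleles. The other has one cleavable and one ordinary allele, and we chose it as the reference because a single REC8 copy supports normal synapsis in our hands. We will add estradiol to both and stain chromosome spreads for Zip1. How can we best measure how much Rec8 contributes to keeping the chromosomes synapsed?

The most valuable change is to use a reference in which Rec8 is never cleaved. A cell with a single gene copy builds its chromosome axes entirely from protein that survives. Your heterozygote builds them from a mixture, and estradiol then destroys part of the finished structure. If an attachment needs several intact complexes, losing one might break it, although that explanation is unproven. With cohesin, be prepared for about half the full phenotype, which your comparison would subtract from the answer.

1. Keep the strain with two cleavable alleles as the full-loss group.
2. Build the same strain without the protease, and give it estradiol too. This is your baseline.
3. Keep the induced heterozygote as a partial-loss group, and give it a matching protease-free strain.
4. Induce TEV in cells with only ordinary Rec8 to test for toxicity.
5. Test dosage separately in an uninduced strain with one REC8 copy deleted.
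6. Take spreads before induction to confirm full synapsis. Then sample all strains at the same times, in independent cultures, and score coded slides for continuous, fragmented or dotted Zip1.
7. At a time chosen in advance, compare each cleaved group's ranked scores with those of its own control by a Mann-Whitney test. Make sure the shift recurs across cultures and that the baseline, toxicity and dosage strains agree.
8. Repeat with the cleavage site elsewhere and with induced degradation. Zip1 loss in the heterozygote does not by itself show that the fragments are poisonous, and seeing it after degradation would argue against that idea.

This expectation comes from fly oocytes, and experience in other labs is mixed. Your cells may incorporate a different share of cleavable protein, so use the pair in step 3 to find out how much protection the ordinary allele really gives.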